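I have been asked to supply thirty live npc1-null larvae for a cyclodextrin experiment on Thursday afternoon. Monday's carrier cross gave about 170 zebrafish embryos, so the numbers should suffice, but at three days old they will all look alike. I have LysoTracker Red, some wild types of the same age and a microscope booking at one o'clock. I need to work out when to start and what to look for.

My instinct is to stain at noon, but freshly stained siblings would look almost as bright as mutants. I need to see who keeps the dye, and extra rinses won't reveal that. I'll start at 9:45, stain for an hour at 1 µM, rinse three times and **leave them in dye-free water for two hours**, dark, at 28.5°C. At one, provided my stained wild types have faded, I'll take the larvae whose olfactory placodes still glow, probably about a quarter. This timing has little validation, so I'll genotype some spares.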